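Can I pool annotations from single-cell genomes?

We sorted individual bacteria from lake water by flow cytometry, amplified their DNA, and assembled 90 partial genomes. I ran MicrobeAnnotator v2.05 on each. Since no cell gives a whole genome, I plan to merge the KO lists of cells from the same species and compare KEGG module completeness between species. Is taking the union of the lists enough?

Clean them first, because a union collects every cell's false calls. Your annotator accepts any hit to a KOfam profile that has no bit score threshold, even at an e-value above 1. That happens with single cells just as with isolates, and one bad call can give a whole species a short module.

Open your release's ko_list file, find the KOs with no numeric threshold, and strike them from every cell. To get one back, require the hit to score at least as well as the lowest-scoring sequence used to build that profile. If you can't test that, label the dependent modules unassessed.

Keep the other hits that pass their thresholds. Lake bacteria often have divergent proteins that fall short, so rerun the search unfiltered. For each protein still lacking a KO, take the hits with e-value ≤ 1e-5 and bit score ≥ 0.5 × threshold, and annotate it only if they all name one KO.

Now choose each protein's accepted hit with the lowest e-value, pool, and score. Rescued proteins may use related substrates, so inspect the alignments behind any important difference.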